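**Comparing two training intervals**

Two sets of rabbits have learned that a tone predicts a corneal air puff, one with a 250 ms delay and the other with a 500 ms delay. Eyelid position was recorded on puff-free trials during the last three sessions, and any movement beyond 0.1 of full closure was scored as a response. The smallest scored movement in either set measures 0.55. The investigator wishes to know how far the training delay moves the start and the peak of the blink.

An ordinary latency comparison is appropriate. A low scoring threshold causes trouble when it lets in slight, untimed twitches, which weigh more heavily among a weak learner's few responses and imitate faulty timing. Such data call for amplitude as a covariate. Here, however, every scored movement closes the eye more than halfway, so those twitches are absent from the sample. Keep all scored trials and model onset and peak separately, with training delay and session as fixed effects and random intercepts for rabbit and session within rabbit. Give each difference with its confidence interval.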